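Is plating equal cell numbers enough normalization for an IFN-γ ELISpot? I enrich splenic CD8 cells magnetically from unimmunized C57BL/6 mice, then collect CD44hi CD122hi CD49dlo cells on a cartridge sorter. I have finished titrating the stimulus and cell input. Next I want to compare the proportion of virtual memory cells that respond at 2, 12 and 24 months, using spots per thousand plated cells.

No, because equal totals will contain unequal numbers of virtual memory cells. Your sort also collects Ly49+ regulatory CD8 T cells, and those expressing Helios secrete little or no IFN-γ. They enlarge the denominator while adding few spots. Their numbers top out at roughly a year and fall thereafter, as virtual memory numbers go on rising. A change in composition could thus pass for a change in responsiveness. Mutant donors pose a similar problem, since T-bet appears dispensable for the regulatory cells but necessary for virtual memory cells.

The plate reader cannot separate them afterward, so do it at the sorter. Put the anti-Ly49 clone 14B11 on an unused detector, and place the cutoff with naive CD8 cells and NK cells from spleen saved before enrichment. Collect the Ly49− and Ly49+ portions of your existing gate, sequentially if necessary. Plate them separately at equal density, and use the Ly49− wells for your age comparison.

Evidence across labs is inconsistent, so verify this with a Helios stain on fixed leftovers and some unsplit wells alongside. Expect that Ly49+ Helios− cells may produce some spots.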